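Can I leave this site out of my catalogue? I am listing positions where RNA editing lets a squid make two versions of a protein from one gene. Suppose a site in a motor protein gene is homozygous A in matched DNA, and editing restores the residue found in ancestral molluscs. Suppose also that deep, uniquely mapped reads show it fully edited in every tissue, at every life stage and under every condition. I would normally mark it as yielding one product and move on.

Yes, you can leave it out.

Dropping a restorative site causes trouble when ancestry is the only reason for dropping it. A partly edited site supplies two versions of the protein, and the fact that one is ancient tells you only that it used to be tolerated. The animal might benefit from having both, or from changing the ratio. For a collection of sites like that, you would keep them all and ask whether they turn into genomic G as often as compensation predicts. Labs have reached contrary results on how fast such sites become G, so you would also check your answer against different species samples and ways of inferring ancestral editing.

Your site, however, is fully edited everywhere and at all times. Every message carries the edited codon, and the ribosome reads its inosine as G. There is no mixture within a tissue and no switch between tissues, stages or conditions. Under any account of how the site evolved, it yields only the ancestral residue.

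The ordinary bookkeeping is therefore enough.

1. Record the homozygous A genotype beside the RNA calls, which shows that the G in the reads comes from editing.
2. Record the editing level for each sample as G reads divided by the sum of A and G reads, along with the depth.
3. Translate the edited codon and enter that residue as the sole product at this position.
4. Note that it matches the ancestral residue, as a description of the site's history.
5. Give complete editing as the reason for exclusion, so that a later reader does not extend the decision to partly edited restorative sites.
6. Assess any other edited positions in the gene on their own levels.

You need no substitution model for this entry. Mark it as a single-product site and exclude it from the catalogue.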